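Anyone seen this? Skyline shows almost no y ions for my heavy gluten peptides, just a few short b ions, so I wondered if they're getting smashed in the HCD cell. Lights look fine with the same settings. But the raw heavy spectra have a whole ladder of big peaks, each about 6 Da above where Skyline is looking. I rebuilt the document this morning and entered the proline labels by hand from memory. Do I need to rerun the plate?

You probably don't need to rerun. A fully 13C/15N-labelled proline adds 6.014 Da, so it looks as though this morning's document has a label missing or on the wrong proline. That strong ladder shows the heavies are fragmenting well, and the short b ions still match because they don't include the affected position.

- Get the labelled positions from the supplier's certificate or your old document.
- In Peptide Settings, check that the heavy modification is 13C and 15N on proline. Assign it to the specific residues through Modify Peptide, since applying it globally labels every proline.
- Compare Skyline's heavy precursor m/z with the isolation target in the raw file. If they already agree, the label is just misplaced. If Skyline is low by about 3 at 2+ or 2 at 3+, one is missing.
- Reimport through Manage Results so that the chromatograms are extracted at the corrected masses.

Try one file first. The heavy y ions should reappear, coeluting with the lights in similar proportions. If a few remain off, the point in the ladder where the shift begins locates the labelled residue.

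You'd only need to reinject for a peptide whose true heavy precursor fell outside the acquired isolation window, so check that for each one, especially if you exported the method from the rebuilt document.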